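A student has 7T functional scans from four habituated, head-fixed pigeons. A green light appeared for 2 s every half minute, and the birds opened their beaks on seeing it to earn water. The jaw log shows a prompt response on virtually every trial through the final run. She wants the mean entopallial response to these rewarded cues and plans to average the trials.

**When would a plain average mislead?**

It misleads when pigeons watch lights with nothing at stake and fall asleep, mixing unseen flashes with seen ones. Overnight water restriction and a sip per light are meant to prevent that.

**Does that concern apply here?**

It does not. Prompt responses throughout show that these birds were awake and detecting the cue.

**How should she proceed?**

She should run her normal motion checks and average as planned, adding no further incentive. The curve will reflect cue, action and reward together, which is what she wanted.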